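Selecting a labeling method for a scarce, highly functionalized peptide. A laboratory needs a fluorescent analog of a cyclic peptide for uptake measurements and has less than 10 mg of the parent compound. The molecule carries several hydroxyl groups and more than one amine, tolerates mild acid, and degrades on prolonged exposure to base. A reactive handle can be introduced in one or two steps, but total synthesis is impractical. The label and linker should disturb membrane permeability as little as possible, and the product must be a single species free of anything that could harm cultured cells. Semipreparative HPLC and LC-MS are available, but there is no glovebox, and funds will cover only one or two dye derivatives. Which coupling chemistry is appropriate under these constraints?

Copper-catalyzed azide–alkyne cycloaddition is the best fit, using a small terminal alkyne on the peptide and a dye azide. With a copper ligand, it tolerates free amines and hydroxyls. It needs neither base nor a glovebox, and leaves a compact triazole as a single regioisomer.

1. Install the handle at one site, piloting on 0.2–0.5 mg. Use a unique group if one exists, such as a hemiaminal that can exchange with propargyl alcohol under mild acid. Otherwise, treat briefly with 0.8–1 equivalent of pentynoic acid NHS ester at pH 6.5–7, which favors the least basic amine. Isolate one isomer, confirm the site by MS/MS or NMR, and recover unreacted parent. Acylation removes a positive charge, so check that activity survives before buying dye.

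2. Choose a small, neutral dye with a short linker. BODIPY FL azide is a bright first choice, while NBD is smaller but dimmer and sensitive to its environment. Sulfonated dyes hinder permeation, and cationic ones can redirect the peptide to mitochondria.

3. Couple 1–2 mg at about 1 mM in nitrogen-purged DMSO/buffer at pH 6.5–7. Use 1.2–1.5 equivalents of azide, 0.5–1 mM copper sulfate premixed with five equivalents of THPTA per copper, and 5 mM aminoguanidine. Add fresh ascorbate to 5–10 mM, cap, and follow by LC-MS for one to four hours in the dark. Include the ligand from the start, since a metal-binding peptide can fail to couple even with its amines Boc-protected, probably because its hydroxyls and amides still trap copper. This varies with substrate and conditions, so check conversion on about 0.1 mg first. If it stalls, try more copper and ligand, or copper(I) iodide with 2,2′-bipyridine and ascorbate in DMF.

4. Add EDTA to sequester copper, keep enough organic solvent to prevent precipitation, and purify by HPLC. Use formic acid, since TFA can degrade BODIPY and affect cells, and lyophilize promptly.

5. Confirm that free dye is absent, because traces can masquerade as uptake. Compare activity and cytotoxicity with the parent, and send a sample for ICP-MS if copper remains a concern.

Strain-promoted cycloaddition is the fallback if the peptide oxidizes or retains copper, although its bulkier, more hydrophobic linker can alter uptake. Direct labeling with a dye NHS ester saves a step, but is preferable only if the pilot shows that one amine clearly dominates.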